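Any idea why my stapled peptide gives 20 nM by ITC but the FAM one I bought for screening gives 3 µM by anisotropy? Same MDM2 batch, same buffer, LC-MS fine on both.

Most likely the FAM peptide really is a weaker binder, because the dye or its linker interferes with binding or replaces a helix-stabilising cap. Check that the vendor's staple, stereochemistry and termini match yours, since LC-MS won't exclude an isomer.

The causes I'd consider, in order, are these:

- The label is in the way. Move it to the other terminus or add a short spacer, such as beta-alanine.
- The probe is aggregating or sticking, which is common with stapled peptides. Its anisotropy without protein will look high or change on dilution. Try 0.01% Tween 20 and nonbinding black plates.
- There is too much probe. At micromolar concentrations, the midpoint reflects stoichiometry. Check the stock by FAM absorbance and use 1 to 5 nM with a quadratic fit.
- Binding quenches the dye, shifting the apparent curve. Look at total intensity across the titration and correct for any change.

Start with a probe dilution series and a repeat titration at low probe with detergent, which takes one plate. If it still gives 3 µM, run the FAM peptide by ITC, material permitting. A micromolar result blames the molecule, while a nanomolar one blames the anisotropy assay.

For screening, you can also use an established linear FAM-labelled p53 peptide, with your unlabelled stapled peptide as the positive control for displacement.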